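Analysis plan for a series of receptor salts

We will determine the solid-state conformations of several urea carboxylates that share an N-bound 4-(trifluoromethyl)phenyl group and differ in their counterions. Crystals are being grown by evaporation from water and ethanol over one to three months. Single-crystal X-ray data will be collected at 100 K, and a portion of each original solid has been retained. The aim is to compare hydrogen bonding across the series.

Diffraction records the compound that crystallised, which may differ from the one dissolved. In salts like these, prolonged contact with aqueous ethanol can replace CF₃ with COOH, and a routine disorder model may still appear acceptable. Since the reaction is sparsely documented and cannot be predicted, every vial will be checked before any fluorine site is split.

We will keep each mother liquor and compare it with washed crystals and retained solid by high-resolution negative electrospray mass spectrometry, searching for the parent and a species 23.998 Da below it.

Each structure will initially be refined without the substituent's outer atoms. Two difference peaks forming a planar group, with an angle near 123°, will indicate carboxyl. Three peaks at angles near 106°, or a continuous ring, will indicate CF₃.

Confirmed CF₃ groups may receive a restrained disorder model. Carboxyl groups will be refined freely, with protonation and cation count reassessed. Any converted sample will be reported separately as a different compound, because its extra carboxyl group would confound the comparison of hydrogen bonding.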